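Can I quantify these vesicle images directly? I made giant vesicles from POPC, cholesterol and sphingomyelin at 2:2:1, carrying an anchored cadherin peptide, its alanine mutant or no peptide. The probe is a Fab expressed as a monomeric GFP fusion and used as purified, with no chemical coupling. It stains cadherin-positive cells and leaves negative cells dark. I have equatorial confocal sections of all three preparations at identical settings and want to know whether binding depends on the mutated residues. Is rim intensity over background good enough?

A bright rim forms when fluorescent protein collects at the membrane above its concentration in the surrounding solution. The image records that accumulation whether the protein is holding the peptide or the lipid.

Lipid binding becomes a concern when a Fab carries a membrane-seeking group, such as an attached hydrophobic aromatic compound. Those conjugates can coat bare cholesterol-rich vesicles despite being clean on cells, and the vesicles then need PEG-lipid to stand in for the glycocalyx. Your Fab carries only a soluble fluorescent protein. It has no such group, so use the vesicles you have and do the ordinary analysis.

1. Pick at least 20 clean, unilamellar vesicles from each preparation. Select them by lipid dye or transmitted light so that GFP brightness does not influence your choice.

2. Check that the GFP channel is unsaturated and that any lipid dye does not bleed into it. Subtract the detector offset.

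3. Measure mean intensity in a thin ring over each equator, keeping the ring width constant.

4. Divide by the mean intensity of nearby solution. A value around 1 means that you cannot detect binding.

5. Plot the individual ratios for all three groups. Your no-peptide sample provides the routine baseline.

6. Repeat with independent vesicle preparations, and treat those preparations as your replicates.

If the intact peptide gives elevated ratios while the mutant sits with the blank, conclude that binding depends on the substituted residues, provided both peptides were incorporated comparably. If both peptides give similar signal above the blank, those residues are not essential at this Fab concentration.

Should everything be dark, try the intact peptide in POPC vesicles before blaming the preparation, since an epitope very near a cholesterol-rich membrane can be hard to reach. Otherwise, your existing images and the ratio you proposed are suitable for the question.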